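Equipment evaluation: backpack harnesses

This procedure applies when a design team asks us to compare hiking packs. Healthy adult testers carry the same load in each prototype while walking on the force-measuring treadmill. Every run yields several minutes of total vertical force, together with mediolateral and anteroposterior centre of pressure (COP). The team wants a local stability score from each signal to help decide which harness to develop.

Look at where each signal's divergence curve levels off before fitting any slope. In ordinary walking, the fast phase occupies approximately 0.5–0.75 stride for vertical force and 1.5–2 strides for mediolateral COP. It lasts longer still for anteroposterior COP, even though that signal shares the step period of force. A default stride therefore overshoots one bend and stops before the other two. These are rough visual timings that may change under load, so check them with every pack.

1. Select the same number of raw, unfiltered strides from all runs, for example 150, and spline them to 200 points per stride. This puts the prototypes on an equal footing.
2. Determine a delay for each signal from the first dip in mutual information, since one delay will not suit all three. Establish the dimension by false nearest neighbours, expecting about five.
3. Give each embedded point its closest partner from another cycle, which avoids pairing consecutive samples. Average the natural log of partner distances after t strides to form y(t).
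4. Lengthen the plot until it becomes flat. Stopping early understates the height, particularly for anteroposterior COP.
5. Set R = max(y) − y(0). Open the fitting window when y first hits y(0) + 0.1R and close it when y first hits y(0) + 0.9R. Record the fitted slope as the exponent per stride. Every score then covers the same share of its rise.
6. Display the line on the curve. Do not use this rule where a drawn-out, shallow increase makes up most of R, because the score would no longer describe the fast phase.
7. Recalculate with slightly altered percentages and plot lengths. The curves fluctuate, and this approach has no proven reliability advantage, so a preferred harness should remain preferred throughout.
8. Check walking speed as a covariate, since it can obscure differences between packs.
9. Supply traditional step or stride slopes too if the team will consult published scores, because different windows give different numbers.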